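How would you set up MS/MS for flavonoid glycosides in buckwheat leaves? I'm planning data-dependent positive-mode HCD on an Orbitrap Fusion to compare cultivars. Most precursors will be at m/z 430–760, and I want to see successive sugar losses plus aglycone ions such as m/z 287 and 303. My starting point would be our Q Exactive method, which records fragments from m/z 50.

The setting I wouldn't copy untested is the first mass. On an affected Fusion, fragments more than about five times that value are poorly detected. With 50, the trouble begins around m/z 250, so both your aglycones and your sugar-loss ions could be weak. This rests on a handful of spectra without numbers attached, and other users' results are mixed, so find out how your instrument behaves.

1. Infuse a standard near m/z 400, at a collision energy that gives fragments both above and below 250.
2. Acquire with first masses of 50 and 85 in turn, for several rounds, with all other settings locked.
3. Compare absolute peak heights. A repeatable rise above 250, with little change between 85 and 250, means your instrument is affected.
4. If it is, set 85 and verify that your flavonoid standards show the expected heavier ions and give good library matches. This value does the job, though a better one may exist.

Your larger glycosides need one more check, because the same fivefold rule suggests that 85 may still weaken ions above about 425. Rutin, with its precursor at 611 and a sugar-loss fragment at 465, is a convenient standard for comparing 85 with a higher start. If the heavy fragment gains, try about a fifth of the largest fragment m/z you need, such as 120 for 600. That extends the rule beyond what has been shown and cuts away more of the low end.

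Should you also need ions below 85, try a separate scan or injection from 50. It takes cycle time or more extract and run time, and its value is still uncertain, so make sure it delivers those ions.

For the general cultivar method, choose 85 if step 3 shows the selective rise, and stick with 50 if the heavy ions gain nothing.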